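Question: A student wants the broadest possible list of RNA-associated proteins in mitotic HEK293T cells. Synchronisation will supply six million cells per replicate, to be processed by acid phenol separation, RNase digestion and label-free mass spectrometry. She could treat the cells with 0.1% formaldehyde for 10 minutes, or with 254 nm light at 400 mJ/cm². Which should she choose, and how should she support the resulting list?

Model answer: The aim is breadth, the material is restricted, and everything must pass one selective chemical step. A very selective reaction may convert only a little of its target. With ample starting material this can be tolerated, but with a small amount it turns true positives into non-detections.

UV is the selective option here, since it requires direct contact between protein and RNA. Its protein recovery is low, probably because only a small fraction of those contacts become covalent. Her list would be biased towards abundant or readily crosslinked proteins, and she might mistake the gaps for binding that is switched off in mitosis.

She should choose formaldehyde, which recovers much more protein. One might expect it to glue everything together, but at this dose recovery remains RNase-dependent, and histone H3 and actin are excluded. That is an observation on a few markers, and it does not extend to stronger fixation. She should keep to 0.1% for 10 minutes and quench with 125 mM glycine for 5 minutes. A pilot blot of formaldehyde, UV, uncrosslinked and no-RNase samples should verify both the gain and the exclusions. She should describe the hits as RNA-associated, and confirm the important ones with UV before calling them direct binders.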